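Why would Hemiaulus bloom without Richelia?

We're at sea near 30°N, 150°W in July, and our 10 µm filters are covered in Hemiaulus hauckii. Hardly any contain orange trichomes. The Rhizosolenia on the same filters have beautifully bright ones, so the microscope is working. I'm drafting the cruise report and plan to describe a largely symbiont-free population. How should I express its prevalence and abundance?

Filters like yours can come from a population in which nearly every cell has Richelia. In H. hauckii there, the symbiont may emit only red, matching the chloroplasts, while the membrane's optical interference conceals it. Richelia in Rhizosolenia stays orange, so it is no control for this.

Crush some live cells before reporting absence. Make a gentle tow, put cells from many chains in seawater on glass, and count them. Press the coverslip slightly and tease out their contents. Under epifluorescence that lets red through, look for trichomes ending in a heterocyst, and record their colour and heterocyst number. Call a cell empty only once its contents are spread, and list unreadable cells separately.

Prevalence is positive cells over scored cells. Multiply that by mean heterocysts per positive cell and by your filter estimate of hosts per litre to obtain heterocysts per litre. Repeat at each station, noting that you assume the ratios are constant with depth.

This behaviour is known from one region's field observations, so let your own slides decide.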